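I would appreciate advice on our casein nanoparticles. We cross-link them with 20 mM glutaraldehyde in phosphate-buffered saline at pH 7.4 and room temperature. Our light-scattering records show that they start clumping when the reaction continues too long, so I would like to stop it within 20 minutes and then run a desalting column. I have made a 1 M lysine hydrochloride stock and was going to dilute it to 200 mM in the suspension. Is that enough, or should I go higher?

You may do better by going lower. Your stock is also 1 M in chloride, and the extra salt can outweigh the benefit of extra amine. About 50 mM is a sensible first guess, but it is only lightly supported and could shift in saline.

Adjust the stock to pH 7.4. In your reaction mixture without particles, test 20, 50, 100, 150 and 200 mM in replicate. Add a 50 mM condition containing an additional 150 mM NaCl, which reveals whether salt reproduces any slowdown at the top dose.

Track background-subtracted absorbance at 437 nm in five-minute steps for half an hour, with later readings at one and 24 hours. Express everything as a fraction of the final level common to the stronger doses, and take the best performer at 20 minutes. Ranking by final color would conceal a sluggish quench.

Then desalt promptly and check that particle size stays constant. With timing this tight, let an independent aldehyde measurement overrule the color. Switching to free-base lysine will not remove the chloride if you neutralize it with HCl.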